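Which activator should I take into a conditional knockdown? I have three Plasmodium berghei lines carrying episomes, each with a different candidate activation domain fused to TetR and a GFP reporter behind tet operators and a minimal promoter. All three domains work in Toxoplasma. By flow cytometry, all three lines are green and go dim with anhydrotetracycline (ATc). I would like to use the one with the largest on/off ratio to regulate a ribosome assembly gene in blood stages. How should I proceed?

Hold off on choosing by that ratio. In P. berghei, TetR with no activation domain can drive a tet-operator reporter. ATc releases the whole protein from DNA, so even a fusion with an inert domain can switch convincingly. Essentially all of its signal could come from TetR, and success in Toxoplasma only earns a domain a place on your shortlist.

1. Most importantly, build a TetR-only line, and remake your candidates to match its locus, promoters and reporter. Integrate single copies, since episome numbers vary between parasites. A scrambled domain is no substitute, because it may be active itself.
2. Add wild-type parasites for autofluorescence, a fusion line without operators to test operator dependence, and a constitutive GFP line for scale.
3. Confirm that the TetR proteins are comparably expressed.
4. Measure all lines with and without ATc at one stage, such as schizonts gated on DNA content.
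5. From untreated mean fluorescence, calculate fold activation = (fusion − wild type) / (TetR-only − wild type). If the denominator is near zero, use fusion minus TetR-only.
6. Test each fusion against TetR-only across independent experiments. Credit the domain only for a significant excess. If the two are comparable, report no detectable contribution.
7. Record ATc repression separately as switch performance.

The TetR baseline is known from one reporter design and its mechanism is unexplained, so your own control must tell you how large it is.

For the knockdown, choose a construct that represses well and supplies enough expression for your gene, which beating TetR-only does not guarantee. Confirm that the finished line grows normally untreated and loses the protein with ATc, and check any late outgrowth for lost regulation. Validate any additional life stage separately. In particular, do not count on feeding ATc to mosquitoes to repress expression in oocysts or sporozoites.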